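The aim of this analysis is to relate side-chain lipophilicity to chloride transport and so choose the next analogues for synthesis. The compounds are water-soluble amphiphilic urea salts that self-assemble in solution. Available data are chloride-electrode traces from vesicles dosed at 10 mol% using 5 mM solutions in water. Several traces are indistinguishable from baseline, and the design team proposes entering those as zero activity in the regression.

Modelling will wait until the apparent zeros have been retested from DMSO. Self-associating salts that transport from DMSO can appear inactive from plain water, so the present data could steer synthesis away from useful side chains.

To keep the response comparable, the whole series will be rerun from 5 mM stocks in neat DMSO, added directly to stirred vesicles. Addition volume will equal (mol%/100) × lipid concentration × suspension volume / stock concentration. Dosing will begin at 10 mol% and rise by volume as far as leakage in matched solvent blanks permits. The regression will use the dose giving 50% efflux at 270 seconds, estimated by Hill fitting. Compounds that never reach that level will enter as bounds on potency.

Solvent dependence is not consistent across laboratories or assays. For unknown reasons, 95:5 water/ethanol can perform about as well as DMSO with a pH-gradient readout. Representative analogues will therefore be compared from all three solvents in our electrode assay, using one dose and one vesicle batch. If blank-corrected responses differ, design conclusions will be restricted to the delivery conditions used. Each potency will list its stock solvent and concentration.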